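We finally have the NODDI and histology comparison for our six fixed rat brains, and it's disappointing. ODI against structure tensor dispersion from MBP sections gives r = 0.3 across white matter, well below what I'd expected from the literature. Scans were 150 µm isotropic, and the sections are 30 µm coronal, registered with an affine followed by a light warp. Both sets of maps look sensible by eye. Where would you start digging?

My first suspicion is that the two measures describe different things. ODI summarises dispersion in 3D, whereas a coronal section shows only its projection. Bundles running through the section, such as the cingulum and fornix, appear as dots and give almost meaningless orientations. The quickest test is to keep only voxels whose principal diffusion direction lies within about 20 to 30° of the section plane. If r jumps, you've found the main problem.

After that, I'd check these in order.

1. Match the spatial scales. Pool pixel orientations over each full 150 µm voxel before calculating dispersion, since averaging small patches loses the spread between them. Keep the tensor kernels near fibre scale, starting around 1 µm for the derivative and 3 to 5 µm for integration. One section samples only a fifth of a voxel's depth, so pool neighbours if you have them.

2. Test for registration error and partial volume. Thin rat tracts can be ruined by a one-voxel shift. Erode the mask by a voxel and compare ROI means drawn independently in each modality. A large improvement points to alignment or voxel noise.

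3. Look at the stain and the range. MBP can saturate or penetrate poorly in dense callosum, so overlay orientations at high magnification and mask featureless patches. Plot each brain separately, and include fanning regions, because uniformly coherent tracts leave little variation to correlate.

4. Check the NODDI settings. The default intrinsic diffusivity of 1.7 µm²/ms is too high for fixed tissue. Try 0.6 to 1.0, with the ex vivo dot compartment.

For the final analysis, project the fitted Watson distribution into the section plane and calculate the same 2D dispersion statistic for both modalities, remembering to rotate the directions with the registration. Dispersed white matter often has less myelin, so if your dispersion correlates with MBP area fraction, regress ODI on both together to separate spread from density. If agreement stays poor, try Bingham-NODDI, which allows unequal fanning, or projected spherical deconvolution FODs. Better agreement with those would implicate the Watson assumption.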